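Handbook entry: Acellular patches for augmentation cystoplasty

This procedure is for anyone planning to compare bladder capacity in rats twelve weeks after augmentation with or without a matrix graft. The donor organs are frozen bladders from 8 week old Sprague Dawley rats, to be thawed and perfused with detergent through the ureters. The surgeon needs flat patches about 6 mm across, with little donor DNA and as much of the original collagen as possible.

1. Thaw each bladder and cannulate both ureters, which serve as inlets.
2. Cut off the apex before starting the pump. This matters most. A bladder that fills and empties through the urethra retains two to three times the DNA per wet weight, with a third to a half less collagen. Open drainage keeps collagen and glycosaminoglycan close to native levels.
3. Pump 1% Triton X-100 for 6 hours, deionized water for 1 hour and 1% SDS for 2 hours, at 3 ml/min. This leaves about half as much DNA as 7 hours of Triton with 1 hour of SDS.
4. Wash thoroughly, because residual detergent harms cells.
5. Before the surgical batch, process a few bladders each way. Compare DAPI staining, wall thickness, and DNA and collagen per dry weight, since water content can influence the difference.
6. Check DNA against the customary 50 ng/mg dry weight limit, which even open bladders probably exceed. If grafts must meet it, try nuclease and measure again, as its benefit here is unproven.
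7. If your check favors open drainage, make every graft from bladders opened before perfusion.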